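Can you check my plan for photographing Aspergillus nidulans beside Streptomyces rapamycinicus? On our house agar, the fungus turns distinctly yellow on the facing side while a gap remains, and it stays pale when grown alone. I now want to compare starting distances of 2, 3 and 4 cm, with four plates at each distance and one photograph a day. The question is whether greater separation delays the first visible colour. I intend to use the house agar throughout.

Pour every plate from a single batch of your house agar, so that distance is the only thing you vary. With this pair, dense growth on minimal agar seems to make the yellow difficult to see, which is the usual reason for moving to nutrient-free agar with separate feeding plugs. Your medium already gives distinct colour that depends on the bacterium and precedes contact, so there is nothing to fix.

Mark the three spacings on the plate bases and inoculate from the same spore suspensions, using your normal amounts. Add fungus-only plates from the same batch as your colour reference. Incubate everything together, with the spacings mixed across the shelves, and photograph at the same hour under fixed lighting.

For each plate, record the first day on which the facing edge is yellower than the controls, along with the gap still remaining. List any plate that stays pale as uncoloured by the last day. Then plot onset day against starting distance, and conclude that separation delays the colour if the wider spacings are consistently later.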